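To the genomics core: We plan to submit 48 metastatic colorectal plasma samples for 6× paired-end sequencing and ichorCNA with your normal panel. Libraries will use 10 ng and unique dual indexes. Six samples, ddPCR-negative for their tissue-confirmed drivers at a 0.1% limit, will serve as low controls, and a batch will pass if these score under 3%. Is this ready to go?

Thanks for the details. Your acceptance rule relies on controls whose overall content is inferred from a single marker. Controls chosen that way may hold plenty of what the new method measures, and even truly low ones can read no lower than that method's background.

Your six could therefore fail a good batch in two ways. Some may contain substantial tumor DNA that ddPCR misses, possibly through heterogeneity or assay failure. Also, ichorCNA sometimes bottoms out near 5%, even at 6× with low-purity settings, although many datasets go below 3% or to zero. You could use up plasma repeating sound runs.

Please move those six into the study group, as their negative results don't limit their tumor fractions. In their place, send healthy plasma that isn't part of our panel and patient plasma with independent evidence of low burden, such as a low but positive driver fraction backed by imaging. We'll measure the floor from both and set the acceptance range accordingly. Plateau values will be reported as unquantifiable, and zeros won't be called tumor-free. We'll treat any of the six scoring well above the floor as plausibly real, so please reserve matched tissue for a copy number comparison.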